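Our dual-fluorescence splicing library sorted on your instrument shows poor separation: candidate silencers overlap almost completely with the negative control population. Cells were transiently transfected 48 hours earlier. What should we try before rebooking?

My best bet is that transient transfection is blurring the signal. Cells carry very different plasmid loads and usually several library members, so each silencer gets averaged with neutral inserts.

Before rebooking, transfect a known silencer and the negative control separately, then check them by RT-PCR and on an analyzer, with single-color controls. Plot one color against the other and gate on moderate expression, since very bright cells can saturate splicing regulation.

If they separate individually, integrate the library at single copy, using a landing pad or lentivirus at an MOI below 0.3 (reverse the cassette to protect its introns). A quicker compromise is diluting the library about 1:100 in carrier DNA.

If only the RNA differs, try 72 hours or destabilized fluorophores. If neither differs, compare your negative control with several unrelated inserts of the same length, since even a published neutral sequence can contain a silencer. If they all agree, retune the reporter toward intermediate inclusion.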